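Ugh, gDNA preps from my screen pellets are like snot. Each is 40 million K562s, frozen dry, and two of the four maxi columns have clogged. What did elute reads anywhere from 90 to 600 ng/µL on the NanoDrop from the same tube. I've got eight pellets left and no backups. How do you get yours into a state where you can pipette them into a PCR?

Shear it. That snot is long, concentrated DNA, which also explains the scattered readings, and your PCR only needs a short stretch intact. Warm the eluates to 55°C for an hour, pass them five to ten times through a blunt 21 gauge needle, then a 25 gauge, and dilute to about 100 to 200 ng/µL. Brief sonication also works. When samples from the top and bottom agree within about 10%, quantify by Qubit.

The clogs most likely came from incomplete lysis, since 40 million cells should fit a blood maxi column, although K562s are DNA rich. Try just one pellet next. Flick it loose and resuspend it completely in the kit's full volume of PBS before adding proteinase K and lysis buffer, because clumps otherwise gel on the outside. Digest until no lumps remain, adding time and enzyme as needed, and shear before adding ethanol. Split it across two columns and elute twice with warm buffer. Expect roughly 250 to 400 µg.

If that still clogs, switch to salting out with a Puregene-style kit and let the DNA rehydrate overnight.

Keep the clogged columns and any lysate, since you can move the liquid to fresh columns and still wash and elute the originals. Before committing everything to PCR, test 1, 2.5 and 5 µg per 100 µL reaction for inhibition.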